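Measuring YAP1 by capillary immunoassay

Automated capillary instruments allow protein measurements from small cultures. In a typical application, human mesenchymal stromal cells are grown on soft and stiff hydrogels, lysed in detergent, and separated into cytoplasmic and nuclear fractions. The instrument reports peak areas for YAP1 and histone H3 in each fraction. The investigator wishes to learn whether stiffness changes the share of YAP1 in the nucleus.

A hasty reading could count YAP1 that escaped during lysis as cytoplasmic, even with H3 retained. Such loss varies unexplainably between laboratories, so compare the peaks with immunofluorescence of parallel cultures. Where they agree, conventional fractionation serves well. Where nuclear staining accompanies mostly soluble YAP1, or chromatin association must withstand harsh washing, first crosslink intact cells with 1 mM dithiobis(succinimidyl propionate), or DSP, for 30 minutes. Quench with Tris and extract with 6 M guanidine, which clears actin and most background while YAP1 remains with chromatin. Wash thoroughly and cleave with DTT before loading.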